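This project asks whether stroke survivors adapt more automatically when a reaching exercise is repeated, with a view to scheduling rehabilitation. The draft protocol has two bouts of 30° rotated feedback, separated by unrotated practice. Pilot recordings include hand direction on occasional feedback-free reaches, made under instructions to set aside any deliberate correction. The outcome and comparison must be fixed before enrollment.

The primary outcome will be hand angle minus aim, reported before every reach, in cycles 3–7 and the last ten. We will discontinue the occasional feedback-free reaches, because incompletely suppressed aiming, which is greatest early in relearning, can imitate implicit savings. About ten no-feedback cycles aimed at the target will follow each bout, after identical pauses, as confirmation.

Unrotated washout will last at least as long as learning. Since its feedback reduces subsequent adaptation, two-sided tests will compare the second bout with control patients' first bout, preceded by matched unrotated practice.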